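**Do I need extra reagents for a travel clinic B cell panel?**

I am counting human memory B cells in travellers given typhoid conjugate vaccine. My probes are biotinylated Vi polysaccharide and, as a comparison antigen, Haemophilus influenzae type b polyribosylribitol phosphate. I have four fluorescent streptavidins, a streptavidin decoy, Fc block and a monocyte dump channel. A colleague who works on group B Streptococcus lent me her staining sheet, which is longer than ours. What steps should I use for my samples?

**Best answer**

Your existing reagents are enough. Her sheet probably includes anti-Siglec-9, because group B Streptococcus capsules carry terminal sialic acid. Some B cells apparently bind that sugar through Siglecs and slip past dump, decoy and two-colour gates. Neither Vi nor polyribosylribitol phosphate contains sialic acid, so this problem does not apply and you can use the standard stain.

1. Assign two colours to Vi and the other two to the Haemophilus polysaccharide. Of the six possible pairs, four are then unused and can show background.
2. Prepare every colour separately. Add streptavidin a little at a time, finishing at four moles of polysaccharide per mole of streptavidin.
3. Quench with 28 µM biotin. Just before staining, centrifuge at 2,500 × g for five minutes and take the supernatant, leaving aggregates behind.
4. Give the cells viability dye and Fc block in PBS for 20 minutes on ice. Wash using PBS with 0.5% BSA and 2 mM EDTA.
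5. Add your surface antibodies for another 20 minutes on ice, and wash again.
6. Hold back some cells without probes. Incubate the others with probes and decoy for 30 minutes on ice, then wash. About 5 µg/mL suits non-sialylated pneumococcal probes and is a sensible starting point, but titrate your own.
7. Gate live, dump-negative, decoy-negative B cells. Count those positive for both colours of one antigen and negative for the other two, then apply your memory markers. Requiring both colours matters because a single colour would also pick up cells that recognise the dye.

Validate the panel as you normally would. Beads coated with each antiserum should bind only the corresponding probe. Free, unmodified polysaccharide, initially at 100 µg/mL for 30 minutes before staining, should reduce only its own population. Work out the detection limit from an unused pair, and report frequencies above it.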